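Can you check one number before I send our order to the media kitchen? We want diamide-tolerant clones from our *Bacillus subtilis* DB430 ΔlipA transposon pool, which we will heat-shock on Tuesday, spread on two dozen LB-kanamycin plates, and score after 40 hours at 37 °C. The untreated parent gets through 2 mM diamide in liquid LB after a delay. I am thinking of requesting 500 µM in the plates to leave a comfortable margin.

That is still too much. After heat shock, your pool will produce no colonies on this agar in 40 hours even at 400 µM, whatever the parent manages in liquid. Request a small fresh set first, with 0, 100, 200 and 400 µM diamide in the same LB-kanamycin agar. Spread the actual pool, with the heat shock and cell number you intend to screen, and check it at 16, 24 and 40 hours. Then order the two dozen plates at the level where colonies are few and well separated, most likely 200 µM.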